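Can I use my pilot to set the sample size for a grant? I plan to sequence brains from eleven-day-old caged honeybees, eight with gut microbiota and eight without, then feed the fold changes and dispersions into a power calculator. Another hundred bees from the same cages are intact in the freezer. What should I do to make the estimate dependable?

Establish behavioral state before choosing those sixteen. Even incubator-reared age-mates diverge into nurse-like and forager-like workers by day 8, with potentially ten times as many brain genes separating states as treatments. An unrecognized mixture can inflate dispersions and distort fold changes, spoiling both calculator inputs.

Run cuticular hydrocarbons on a large random subset, cluster them with known nurses and foragers, and verify the labels using weights and hypopharyngeal gland size. Balance states in the pilot, include state in its model, and budget for identical screening later. If microbiota affects state proportions, sample randomly and calculate power both with and without adjustment.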